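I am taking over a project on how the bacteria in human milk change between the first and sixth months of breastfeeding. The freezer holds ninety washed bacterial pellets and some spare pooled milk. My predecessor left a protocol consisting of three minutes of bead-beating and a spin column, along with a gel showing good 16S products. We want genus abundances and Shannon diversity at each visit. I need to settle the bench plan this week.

A 16S profile describes the cells that opened during extraction. Staphylococci and streptococci, both common in human milk, have walls that can withstand beads, so I could undercount them and distort diversity without that gel looking any worse.

I will put two digestions ahead of the beads and column. The first is 30 minutes at 37 °C in 450 µL PowerFood MBL with mutanolysin (100 U) and lysozyme (I am choosing 25 µg/mL final). The second is 30 minutes at 55 °C after adding 10 µL of 12.5 mg/mL proteinase K. Both run at 350 rpm, followed by ten minutes at 70 °C.

I should not assume that three minutes of beating is best, either. I will digest a whole-cell standard containing both genera, Corynebacterium and Gram-negatives, then try a brief, gentle run against the inherited setting. Closeness to the stated composition decides.

The evidence comes from cow's milk and is inconsistent across labs. My spare pool can provide replicates with and without enzymes, and I will omit digestion only if proportions, generalized UniFrac distances and diversity stay within replicate scatter.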